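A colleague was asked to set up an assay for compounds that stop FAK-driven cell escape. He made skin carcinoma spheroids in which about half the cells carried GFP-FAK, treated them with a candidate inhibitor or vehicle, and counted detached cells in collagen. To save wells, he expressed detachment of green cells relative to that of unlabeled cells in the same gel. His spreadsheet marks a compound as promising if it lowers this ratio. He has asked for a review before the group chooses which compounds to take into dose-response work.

The spreadsheet cannot yet support that choice, because its denominator may contain the very response he wants to block. Unlabeled cells are in contact with FAK-expressing cells and share their surroundings, and they can make up most of the escaping population. FAK then appears to restrain detachment while actually increasing it. A compound that stops unlabeled cells from leaving would raise his ratio and be rejected. One that drives more of them out would lower it and be advanced.

The essential repair is to add separate GFP-only spheroids as the baseline.

1. Prepare GFP-FAK and GFP-only spheroids of similar size and transfection efficiency. Give each kind both vehicle and compound.
2. Score every cell for GFP and as interior, edge or detached. Calculate the detached fraction for the entire population and for each reporter class.
3. Under vehicle, subtract the GFP-only fraction from the GFP-FAK fraction for the entire population. This establishes whether there is any added escape to inhibit.
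4. Make the same subtraction under compound. The vehicle difference minus the compound difference estimates how much of the added escape was prevented, and should guide selection. Check that the gap closed because escape fell in GFP-FAK spheroids.
5. Repeat both subtractions for green cells against control green cells, and for unlabeled cells against control unlabeled cells. These show where the compound has its effect.
6. Apply the same comparisons to junctional E-cadherin, vimentin and N-cadherin, with positions matched and imaging settings fixed.
7. Obtain each result per independent transfection, and use the spread in a pilot to decide how many are needed.

He should not simply divide his present ratio by the GFP-only ratio, since the responding cells would still be his reference.

Support for FAK acting on neighboring cells is mainly qualitative, and unlabeled cells may be former or faint expressers. Any claim that a compound blocks communication between cells should wait until he has scored separately marked, never-transfected cells mixed into both kinds of spheroid.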